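How long should an inhibitor be left to work? Biologists measure cellular recycling by blocking breakdown and counting the fluorescent spots that pile up. Given long enough, the drug can change counts even in mutants that cannot recycle, possibly by disturbing other processes. Extra exposure can cost a blocker its selectivity.

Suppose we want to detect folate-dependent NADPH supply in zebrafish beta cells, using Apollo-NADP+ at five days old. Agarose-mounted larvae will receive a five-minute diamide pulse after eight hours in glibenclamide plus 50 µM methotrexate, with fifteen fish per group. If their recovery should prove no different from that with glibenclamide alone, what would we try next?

This comparison also rests on hours of exposure to one drug, and whatever else the drug does meanwhile gets booked to its target. Extra spots inflate the recycling estimate, but the fish estimate errs downward. Prolonged methotrexate possibly inhibits NAD kinase, preventing stress from building the additional NADP+ that a folate block would leave oxidised. A working pathway would be dismissed.

As with the spots, try a shorter exposure. However, shortening the entire experiment won't do, since the cells may need those hours to adapt. Give 20 µM glibenclamide for all eight, and add methotrexate one hour before imaging. Then measure where recovery ends. Late methotrexate leaves the anisotropy plateau below baseline, an effect that continuous treatment abolishes, while the time to half of each fish's own recovery does not detectably change.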